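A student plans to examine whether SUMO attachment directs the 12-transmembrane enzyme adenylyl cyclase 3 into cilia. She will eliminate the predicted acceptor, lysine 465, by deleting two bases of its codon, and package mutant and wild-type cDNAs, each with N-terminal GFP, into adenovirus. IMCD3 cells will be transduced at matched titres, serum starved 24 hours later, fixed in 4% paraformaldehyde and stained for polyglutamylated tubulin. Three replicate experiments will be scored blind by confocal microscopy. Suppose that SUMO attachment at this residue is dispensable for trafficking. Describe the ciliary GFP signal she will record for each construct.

Testing an acceptor lysine by mutation relies on leaving the rest of the protein intact. A lysine-to-arginine substitution usually achieves this, with only a modest risk of disturbing folding or delivery. Deleting two bases, however, shifts the reading frame. Translation will continue from position 465 through incorrect residues to a premature stop, removing the remainder of the first catalytic region, the second six transmembrane segments and the second catalytic domain. More than half of the enzyme is lost, and such a fragment is unlikely to fold and traffic normally.

The N-terminal GFP conceals the problem because it is translated before the frameshift. An intronless cDNA should also largely escape nonsense-mediated decay, so cells can still fluoresce. Matched titres and normal tubulin staining will not reveal the truncation.

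The wild-type construct should therefore give clear GFP signal along the cilia. The mutant will most likely give little or none, with possibly weaker fluorescence in the endoplasmic reticulum or aggregates, even though SUMO attachment is dispensable. This would falsely suggest a requirement for SUMO. She should instead make the in-frame K465R substitution, sequence it and confirm full-length protein by GFP immunoblot. Under the stated assumption, that mutant should reach cilia like the wild type.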